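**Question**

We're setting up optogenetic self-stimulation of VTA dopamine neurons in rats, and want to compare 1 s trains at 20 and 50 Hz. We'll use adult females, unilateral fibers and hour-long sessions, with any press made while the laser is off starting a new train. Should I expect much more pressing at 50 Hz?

**Best answer**

Your rewards cost almost nothing, and undemanding assays tend to max out long before the quantity behind them does. Bacterial geneticists see this when a badly weakened kinase still gives a normal reporter signal, because a fraction of its activity does the whole job.

Your 20 Hz train could be that weak kinase, good enough to keep a rat busy, so the gap in pressing may understate the gap in reinforcement. For your rats that's only a suspicion. In mice, immediate re-arming can make 4, 8 and 16 pulses at 25 Hz look alike, probably through a limit on pressing speed, while a 1 s lockout from train offset separates them.

Results are mixed, so check on your rig. Start near 1 s and be ready to go longer, since 3 s can suppress mice but gradually trained rats can keep working on 20 s intervals. Also pilot random ratios of 5–10 presses per train, which in rats can leave 20 Hz responding weak and 50 Hz responding strong. Raise the requirement cautiously, because 15 presses for a brief train can nearly extinguish pressing in mice.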